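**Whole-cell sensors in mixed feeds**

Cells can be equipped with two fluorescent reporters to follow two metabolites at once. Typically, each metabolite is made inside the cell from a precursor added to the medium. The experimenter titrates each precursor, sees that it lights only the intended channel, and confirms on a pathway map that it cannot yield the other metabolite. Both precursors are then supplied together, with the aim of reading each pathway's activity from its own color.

These checks leave the mixture untested. A substrate that neither forms a ligand nor induces its sensor can still amplify the response to the true precursor by changing uptake, regulation or physiology.

The essential test has four conditions: no addition, precursor A, co-substrate B, and both. Use the final strain at unsaturated doses, monitor growth, and measure mean fluorescence per cell. For each channel, taking A as its own precursor, calculate

E = (F_AB − F_B)/(F_A − F_none).

Independence predicts 1. If biological replicates depart from this, titrate B downward and retest with only the affected sensor. Then delete the enzyme connecting the pathways, even if its product cannot become the ligand, and repeat the four conditions. Recalibrate both sensors, because the deletion may redirect carbon.

In *Corynebacterium glutamicum* ΔcatB, for instance, 0.1 mM quinate is enough to heighten the muconate response to benzoate, and removing QsuB, which leads to protocatechuate, abolishes the enhancement. Evidence is limited to that pair and host in rich medium, so other systems need their own test. Confirm any apparent production gain by HPLC or LC-MS.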